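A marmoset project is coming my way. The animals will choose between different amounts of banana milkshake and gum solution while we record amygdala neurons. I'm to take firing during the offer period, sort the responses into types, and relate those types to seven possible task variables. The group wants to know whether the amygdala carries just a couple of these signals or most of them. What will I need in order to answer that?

Responses that linearly encode the same variable point along the same axis once I centre and scale them, apart from noise. That lets me compare clusters with candidate variables using adjusted mutual information (AMI).

Simply counting the variables at the AMI peak could mislead me. For rhesus orbitofrontal responses just after juice delivery, it gives about half regression's number and different variables, though that comparison isn't like-for-like and the real count is unknown. My species, area and window all differ, so I need to check before trusting either method.

First I'll average each task-related response by trial type within the offer window. Sessions get pooled only if their trial types match and relative values are similar, with bimodal groups split and outliers removed. Responses and variables get centred and set to unit length. Firing might rise or fall with a variable, so I'll add mirror images.

Then spherical k-means at several cluster counts gives me U, which I'll check against silhouettes from shuffles within pool and trial type. For every subset, the nearest signed variable by cosine similarity gives me V. I must record any variables tied together, since that limits the competition.

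My score is (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), using mutual information MI, its chance expectation E[MI] and entropy H. I'll weight pools by size, look over the entire grid, jackknife over pools and pass over two-cluster peaks. Alongside this goes regression, stopping when the next variable explains less than another 5% of responses.

The step that matters most for "a couple or most" is running both methods on synthetic responses with known variables and our trial types, correlations, noise and session variability. If AMI comes up short, I'll try regression's count first. If it gets the count right, I'll take a low real peak seriously and compare both within the offer window. I'll build that simulation first, and give the group the best subset at each size.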